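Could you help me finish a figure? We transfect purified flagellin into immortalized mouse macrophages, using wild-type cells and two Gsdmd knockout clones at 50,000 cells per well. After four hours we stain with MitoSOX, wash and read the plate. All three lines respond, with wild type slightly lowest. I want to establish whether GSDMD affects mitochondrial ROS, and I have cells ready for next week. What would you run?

I would repeat it with rupture suppressed, since wild type may read low simply because many cells have burst. Glycine preserves those cells while GSDMD pores keep operating.

1. Split mock and flagellin wells of every line between no glycine and 5 mM glycine. Start one hour before transfection and maintain it in all subsequent solutions.
2. Before staining, determine percent LDH release: 100 × (sample − mock)/(fully lysed − mock). Proceed only if protected wild type is close to the clones. Otherwise, use less flagellin or an earlier endpoint. Evidence across triggers is sparse, so this is your most important control.
3. Apply 2 µM MitoSOX for 30 minutes at 37°C, wash carefully and read at 510/580 nm.
4. Express blank-corrected values relative to the matching mock, then test the genotype-by-glycine interaction by two-way ANOVA over independent runs.
5. Check cell counts, baseline fluorescence, nuclear staining and suppression by a one-hour pretreatment with 20 µM MitoTEMPO.

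Should wild type overtake both clones in glycine, your figure supports a GSDMD contribution that lysis had obscured.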